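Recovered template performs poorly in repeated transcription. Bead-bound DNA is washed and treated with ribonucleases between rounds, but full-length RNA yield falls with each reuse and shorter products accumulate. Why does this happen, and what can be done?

The likeliest cause is ribonuclease carryover. RNase A in particular sticks to beads and tubes, survives washing, and degrades the next round's RNA. Drop the treatment if you can, or use only RNase H to clear hybrids. Wash three times with 1 M NaCl, 1 mM EDTA and 0.05% Tween 20 in Tris, change tubes, and equilibrate in transcription buffer. Add RNase inhibitor at 1 U/µL, remembering that standard inhibitors don't block T1, I or H.

Next comes template deterioration. Accumulated nicks and leftover R-loops can both stall polymerase. Shorter reactions and clean reagents limit nicking, while thorough RNase H digestion removes hybrids. Losing beads or DNA also lowers yield, but wouldn't explain shorter products.

To distinguish these, incubate intact RNA with used beads in transcription buffer without NTPs for an hour at 37 °C, alongside fresh beads. Degradation only with used beads means carryover. If the RNA survives, see whether extra RNase H and washing restore transcription, which points to hybrids. Otherwise, check the DNA for nicks on a denaturing gel.

Replace nicked or persistently contaminated templates, and try the next batch with washes alone. If reactions turn cloudy, add inorganic pyrophosphatase, since magnesium pyrophosphate precipitate can carry over with the beads.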